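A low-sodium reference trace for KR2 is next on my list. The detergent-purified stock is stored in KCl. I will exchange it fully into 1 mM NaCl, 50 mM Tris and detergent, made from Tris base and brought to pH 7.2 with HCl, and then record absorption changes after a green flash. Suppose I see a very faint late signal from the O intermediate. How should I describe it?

Potassium would matter if it were standing in for sodium. With detergent-purified KR2 at this pH and sodium level, 110 mM KCl raises a barely visible O to a small signal. Findings vary between labs, so in that buffer I would check my protein with and without KCl.

Here, though, the full exchange removes the storage salt, and my recipe uses neither potassium salts nor KOH. The buffer supplies no potassium to account for. I'll record as planned and describe the trace as KR2's response in 1 mM sodium at pH 7.2.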